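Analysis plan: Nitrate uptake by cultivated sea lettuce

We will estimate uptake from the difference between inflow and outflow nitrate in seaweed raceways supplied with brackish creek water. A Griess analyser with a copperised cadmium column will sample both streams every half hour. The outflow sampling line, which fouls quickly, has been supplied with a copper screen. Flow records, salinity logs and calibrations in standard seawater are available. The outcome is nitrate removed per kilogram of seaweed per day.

The outflow screen must be dealt with first, because it could imitate uptake. Thiols and chloride in the water may hold leached copper as Cu(I), which is thought to break down the assay's diazonium intermediate. In estuarine water, losses can range from about a fifth of the signal to most of it. The mechanism is unconfirmed, and the size in seaweed effluent must be measured.

1. Both lines will use 0.45 µm polyethersulfone filters in plastic holders and guards, with no copper alloys or copper paint nearby. Fouling observed on site will set the replacement schedule.
2. The supplied screen will be assessed separately in fresh outflow water at low, middle and high salinity. Replicate portions will pass through it and through the plastic assembly, each standing for thirty minutes.
3. For each water, we will compute percentage bias as 100 × (screen reading/plastic reading − 1) and compare it with the spread among replicates.
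4. We will repeat the comparison using nitrate in artificial seawater with 8 mg/L glutathione. A deficit beyond replicate spread in either test will exclude the screen. Good recovery from standard seawater or Cu(II) spikes will not count as a pass, because these do not supply stabilised Cu(I). The column's own copper is no evidence of safety, since cadmium corrodes first and should keep it metallic.
5. During cultivation, bottles will be filled away from each intake as the analyser samples. We will plot the percentage difference against salinity to look for low readings.
6. Any data collected through copper will be flagged and left out of the main estimate. We will not rescale them by a constant, because the loss changes with the water.
7. Using accepted readings, we will calculate net removal as daily flow × (mean inflow nitrate − mean outflow nitrate)/seaweed mass, with both means weighted by flow.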